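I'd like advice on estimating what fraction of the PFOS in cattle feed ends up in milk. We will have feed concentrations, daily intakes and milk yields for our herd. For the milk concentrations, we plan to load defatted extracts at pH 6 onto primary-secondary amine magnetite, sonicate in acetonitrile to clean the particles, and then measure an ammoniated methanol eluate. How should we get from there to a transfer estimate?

Divide daily PFOS output in milk by daily intake, but fix the milk assay first. Sonication in acetonitrile, like methanol, releases PFOS from these particles, so your cleaning step could turn real transfer into non-detects. Elute by sonicating for 30 seconds in 2 mL of plain, base-free acetone.

Full release is unproven, and corrected recoveries can conceal losses. With any different sequence, retain all fractions until spiked milk, given labelled standards only after collection, shows where PFOS goes. Discard no organic wash unchecked, and base your estimate on the acetone plus any other eluate or wash holding much.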